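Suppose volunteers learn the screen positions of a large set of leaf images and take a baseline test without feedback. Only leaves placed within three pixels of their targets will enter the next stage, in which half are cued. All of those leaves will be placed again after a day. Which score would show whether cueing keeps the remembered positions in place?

Write T for the target, B for the baseline answer and R for the retest answer. When B is appreciably wrong, people tend to return near it, and error, |R − T|, can obscure movement, |R − B|.

The triangle inequality bounds their disagreement:

| |R − T| − |R − B| | ≤ |B − T|.

The entry rule caps the right side at three pixels, so the two scores are practically identical. Compute ordinary distance from the target and compare each volunteer's cued and uncued means.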